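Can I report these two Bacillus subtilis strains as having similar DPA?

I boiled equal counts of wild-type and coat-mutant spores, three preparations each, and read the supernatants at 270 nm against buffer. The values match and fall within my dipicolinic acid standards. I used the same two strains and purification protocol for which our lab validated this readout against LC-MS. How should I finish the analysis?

Best answer: Boiling releases DPA into a liquid that may also contain other UV absorbers, and A270 records their sum. In an uncharacterized mutant, that background can disguise missing DPA, which calls for unboiled controls and terbium fluorescence.

Your lab has already validated the readout against a specific assay for both strains and this purification protocol, so go ahead as usual. Get each concentration from your standard curve, multiply by extract volume and divide by spore count. Report similar DPA contents, showing the spread among preparations.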